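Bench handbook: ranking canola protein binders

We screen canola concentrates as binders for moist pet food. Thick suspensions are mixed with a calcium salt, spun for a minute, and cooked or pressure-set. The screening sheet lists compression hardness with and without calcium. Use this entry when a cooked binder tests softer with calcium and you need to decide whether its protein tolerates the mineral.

Hardness reflects holes as well as protein structure. Calcium-thickened suspensions can keep air despite spinning, and cooking coarsens bubbles that pressure would shrink.

1. Slice and photograph every formulation, because voids are hidden inside.
2. Measure storage modulus in the linear range at one frequency, because voids usually disturb it less than hardness.
3. Suspect defects if the softer binder keeps its modulus but has larger holes. Suspect weaker protein structure if both values fall without holes.
4. Record the verdict as tentative, because coarse aggregation can also soften gels.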